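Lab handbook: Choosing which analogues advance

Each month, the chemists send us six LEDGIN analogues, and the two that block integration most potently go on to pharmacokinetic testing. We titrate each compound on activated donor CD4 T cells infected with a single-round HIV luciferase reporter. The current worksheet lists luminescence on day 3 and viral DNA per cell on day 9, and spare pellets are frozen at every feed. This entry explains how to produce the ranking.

1. Rank on day 3 integration. Cells expressing the reporter appear to be outgrown while silent proviruses persist, so day 9 DNA can make a strong inhibitor that also silences look inactive.
2. Use nested Alu-LTR qPCR, normalized to a single-copy gene and then to vehicle, because early total DNA includes unintegrated forms.
3. Repeat around day 7, and divide day 7 by day 3 copies per cell at each dose. Outgrowth is only inferred, so this checks your own cultures. If the ratio rises with dose, exclude late counts from the ranking.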